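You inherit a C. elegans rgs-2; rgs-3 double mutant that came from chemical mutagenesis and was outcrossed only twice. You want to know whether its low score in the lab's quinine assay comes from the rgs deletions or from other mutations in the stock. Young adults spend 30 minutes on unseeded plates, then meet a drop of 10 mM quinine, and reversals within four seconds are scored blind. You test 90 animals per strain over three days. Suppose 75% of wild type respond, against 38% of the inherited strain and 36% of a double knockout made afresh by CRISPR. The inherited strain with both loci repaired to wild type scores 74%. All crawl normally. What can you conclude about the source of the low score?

The gap to be explained is between 75% in wild type and 38% in the inherited strain. With 90 animals per strain, each score has a sampling error of about five percentage points, so a gap of 37 points is far beyond ordinary chance.

Suspecting the background was reasonable. Chemical mutagenesis scatters many mutations, and two outcrosses leave roughly a quarter of the unlinked ones, with more persisting near the selected loci. The inherited strain alone could therefore tell us little about cause.

Now ask what each explanation predicts. If background mutations caused the defect, a fresh double knockout should respond normally, and repairing the rgs loci should leave the old strain impaired. You see the opposite on both counts. The fresh knockout scores 36%, reproducing the defect, and the repaired strain scores 74% while still carrying its other mutations, including closely linked ones.

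Could CRISPR have introduced a misleading change elsewhere? Such an accident would have to mimic the inherited defect, and it still would not explain why repair restores the response. Could the worms simply move badly? Normal crawling makes a gross motor problem unlikely. Blind scoring guards against observer expectation, and testing over three days makes one odd session a poor explanation.

Time off food does affect quinine responses, but every strain had the same thirty minutes, so it defines the conditions of the result without confounding the comparison. The sample also leaves room for a small background effect of perhaps ten points, although nothing in these scores suggests one. Finally, because both genes were removed or repaired together, the data do not say whether one or both matter, which is a separate question from yours.

I would conclude that the low score in this assay comes from loss of rgs function at one or both deleted loci, and that the other mutations make no detectable contribution. With the defect both recreated independently and reversed by repair, I am very confident of that reading, and you need no further outcrossing to support it.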